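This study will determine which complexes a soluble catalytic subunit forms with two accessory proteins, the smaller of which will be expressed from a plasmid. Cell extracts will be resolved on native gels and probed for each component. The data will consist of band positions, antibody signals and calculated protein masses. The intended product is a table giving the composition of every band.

Assignments will rest on standards and binding, because calculated masses can point to the wrong complex. Purified human SDHAF4, a small assembly factor, self-associates into a ladder on 10% native gels and carries SDHA complexes of 100 kDa or less to about 150 kDa. That pattern is not shared by every lab, so we will establish how our own proteins run.

Each gel will be run cold with extract, verified purified complexes, individual partners and serial dilutions of the small protein. Any membrane-protein standard added later will be spiked into extract.

For displaced complexes, we will first try matching bands to the standards' positions. A ladder will be attributed to self-oligomers if the preparation gives one band on an SDS gel stained for total protein. Where a rung overlaps a candidate, we will remove a required partner at comparable small-protein expression and take signal loss as support for binding. Without shifts, ladders or overlapping free partners, summed masses will serve.

A complex will enter the table only when co-immunoprecipitation agrees with its migration.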